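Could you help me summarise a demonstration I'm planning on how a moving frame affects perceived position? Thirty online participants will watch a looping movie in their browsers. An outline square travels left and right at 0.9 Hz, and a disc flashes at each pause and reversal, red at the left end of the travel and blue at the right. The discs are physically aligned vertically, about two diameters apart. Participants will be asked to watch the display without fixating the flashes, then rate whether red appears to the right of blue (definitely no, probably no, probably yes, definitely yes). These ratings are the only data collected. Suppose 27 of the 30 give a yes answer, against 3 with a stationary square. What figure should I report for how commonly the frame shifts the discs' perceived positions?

Let's start with what the frame should do. When the square is at the left end, the red disc sits toward its right side, and at the right end, the blue disc sits toward its left. If we see positions partly relative to the frame, red should appear right of blue, which is the direction your question tests.

Could eye movements produce that instead? If people track the square, the flashes land at different retinal positions, with an offset in the same direction. To overturn our reading, though, uncompensated tracking would have to supply the offset in people who would otherwise see none. Frame-induced shifts are large and readily seen with steady gaze, and the flashes come at pauses, when any tracking is slowest. Gaze might alter the size of the offset, but it is unlikely to change many yes-or-no answers. We are also counting how often the display works under free viewing, which doesn't require isolating its mechanism.

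Might people simply agree with the question? The stationary square gives us a measure of that, and only 3 of 30 said yes, far too few to explain 27.

So we report that 90% of participants (27 of 30, with a 95% confidence interval of roughly 74 to 97%) probably or definitely saw red to the right of blue with the moving frame, against 10% with the stationary one, a difference of 80 percentage points. That describes how common the shift is with this display, leaving its size unmeasured.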